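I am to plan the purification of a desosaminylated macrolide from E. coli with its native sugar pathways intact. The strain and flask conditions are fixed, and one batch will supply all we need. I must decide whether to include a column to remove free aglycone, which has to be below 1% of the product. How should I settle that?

The added pathway shares a precursor with the host, and rivals for a limited resource can suppress one another's returns. In peptide database searches, for instance, wrong sequences can capture spectra that belong to the right one. Here, host pathways drain the sugar precursor, and output can be badly depressed with no aglycone appearing, for reasons still unknown.

That would mislead me if I took complete conversion to mean that titre couldn't improve. But my question concerns only the composition of this strain's extract. Polyketide that was never made cannot contaminate it.

I'll simply measure aglycone and glycoside by LC-MS, each with its own calibration and recovery check. If aglycone is comfortably below 1%, I'll omit the column.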